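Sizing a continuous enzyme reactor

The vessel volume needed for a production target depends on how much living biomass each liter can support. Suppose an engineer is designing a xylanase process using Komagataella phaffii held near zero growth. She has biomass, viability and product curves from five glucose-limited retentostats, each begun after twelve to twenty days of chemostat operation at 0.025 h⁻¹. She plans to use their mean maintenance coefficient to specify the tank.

She should first separate the runs by chemostat duration. An additional week, even at steady state, can nearly double later maintenance and reduce viability. Neglecting production and death, sustainable biomass equals glucose supply rate divided by maintenance, so doubling maintenance roughly doubles the tank required.

She should size from runs switched at steady state around seven volume changes, about twelve days, and write that limit into the plant's procedure. Because the effect is known from only one strain, any longer startup needs its own replicated comparison.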